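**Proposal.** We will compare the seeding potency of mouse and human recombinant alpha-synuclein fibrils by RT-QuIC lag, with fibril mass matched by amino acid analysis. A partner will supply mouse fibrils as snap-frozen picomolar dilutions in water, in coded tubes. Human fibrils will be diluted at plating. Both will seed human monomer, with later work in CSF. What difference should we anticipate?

**Review.** Unequal loading is the customary objection, and your mass matching answers it. However, species coincides exactly with storage history, and whatever storage does to activity will then be credited to biology.

Recombinant synuclein fibrils frozen in dilute aqueous form can show much shorter lags after one thaw, and more so after five, especially at the lowest doses. Breakage is the probable reason. Whether your mouse preparation responds is unknown, but if so it would look too potent, perhaps masking a species barrier.

Request single-use concentrates, and dilute both on the day. Also compare full series after zero, one and five cycles in each diluent, in three independent runs with unseeded wells. Seeds in CSF ordinarily show no obvious shift, which you should confirm for yours. Since CSF itself promotes or inhibits seeding depending on the laboratory, add equal spikes to several donors' negative fluid, and promise only approximate quantities across donors.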